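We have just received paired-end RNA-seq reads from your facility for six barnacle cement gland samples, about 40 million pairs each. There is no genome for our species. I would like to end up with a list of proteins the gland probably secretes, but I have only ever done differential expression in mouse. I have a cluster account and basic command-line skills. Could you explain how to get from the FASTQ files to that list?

I would assemble the reads into transcripts with Trinity, translate them, and keep proteins that have a signal peptide but no membrane anchor. Most of the tools are available through Bioconda or as containers.

Check the reads with FastQC and trim with fastp, then assemble all six samples together so they share one reference. Request about 32 cores, 250 GB of RAM, 1 TB of scratch and three days. Check your delivery report for strandedness, and add --SS_lib_type RF for dUTP libraries. Run BUSCO with the arthropod set, where 80% complete or better is reasonable for one tissue. Several hundred thousand transcripts is normal. If memory is limiting, rnaSPAdes is a lighter alternative.

Quantify each sample with Salmon and summarise to genes with tximport, much as in mouse. Predict proteins with TransDecoder, lowering the minimum length from 100 to 50 residues to keep small ones.

Run SignalP 6 in fast eukaryote mode (it needs a free academic licence) and Phobius on all the proteins. TransDecoder can start a protein too far upstream, making its signal peptide look like a transmembrane helix to Phobius. For negatives with a helix starting in the first 70 residues (a rough guess), trim to the nearest methionine before it and rerun both. Keep and flag those that gain a signal peptide, checking that any homologs start nearby, since a trimmed membrane anchor can also pass.

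Then pass all the positives through DeepTMHMM. Drop those with transmembrane helices beyond the signal peptide or a C-terminal ER retention motif. Annotate the rest with InterProScan and DIAMOND against UniProt, which also helps flag algal and bacterial contaminants. Keep one representative per gene and rank by TPM to get your list. Hold on to abundant proteins with no match, since adhesives are often poorly conserved.

Finally, search the whole assembly with tblastn, with low-complexity filtering off, using published barnacle cement proteins such as cp19k, cp52k and cp100k. Finding them highly expressed is a good check on the dissection. Repetitive cement genes often assemble in pieces, and a fragment missing its start will fail SignalP, so keep abundant partial ORFs on a second list.

If you need a shorter list, sequence a non-gland tissue and test for gland enrichment with DESeq2. Mass spectrometry of the cement, searched against your predicted proteins, is the best confirmation of secretion.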